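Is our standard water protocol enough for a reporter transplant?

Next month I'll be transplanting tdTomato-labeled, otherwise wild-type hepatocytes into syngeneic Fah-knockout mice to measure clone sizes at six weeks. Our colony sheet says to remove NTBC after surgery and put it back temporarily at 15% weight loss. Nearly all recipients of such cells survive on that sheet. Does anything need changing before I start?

Most people would just follow the colony sheet, and here they would be right.

The time to worry is when that routine is carried over to Fah/Rag2/IL2rg-knockout rats receiving human cells. Most of those rats are dead by five months, and their weight may say little about liver damage, though that idea rests on loose observation of very sick animals. For them, you would use retrorsine and scheduled low-dose NTBC cycles.

You have mice receiving matched mouse cells, with good survival already. Those hepatocytes expand quickly and take over liver function. Adding retrorsine or changing the dosing would alter the selection that determines your clone sizes, with no survival problem to solve.

Give every mouse the same viable cell dose, within your colony's usual range and low enough to keep neighboring clones distinguishable. Remove NTBC, check weight and condition daily, and restore it at your 15% limit, or earlier for a mouse that looks ill. Withdraw it again after recovery, and log the days on drug to help interpret clone size. Go ahead with the sheet as written.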